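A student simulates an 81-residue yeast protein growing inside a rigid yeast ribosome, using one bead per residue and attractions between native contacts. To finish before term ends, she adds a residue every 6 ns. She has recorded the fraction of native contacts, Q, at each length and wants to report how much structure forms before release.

**1. What could she get wrong by reporting this curve now?**

She could overstate early structure. If residues arrive faster than the chain diffuses outward, they appear to pile up in the tunnel and form extra contacts. Fast growth can therefore raise Q, even in a protein that folds only after release.

**2. How should she choose the interval?**

She should time the escape of released chains and distrust intervals far below that rough guide. The deciding test is to run 30 to 50 independent trajectories each at 6 and 60 ns per residue, comparing mean Q and its uncertainty at every length. If they disagree, she compares 60 with 600 ns, continuing until she finds the shortest interval that matches one ten times longer.

**3. Would higher Q in the faster runs prove crowding?**

No. It would justify slowing down, but crowding is an inference from thin evidence. She can check whether faster runs hold more residues in the tunnel at equal length, and whether pausing growth or removing the ribosome eliminates the excess contacts.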